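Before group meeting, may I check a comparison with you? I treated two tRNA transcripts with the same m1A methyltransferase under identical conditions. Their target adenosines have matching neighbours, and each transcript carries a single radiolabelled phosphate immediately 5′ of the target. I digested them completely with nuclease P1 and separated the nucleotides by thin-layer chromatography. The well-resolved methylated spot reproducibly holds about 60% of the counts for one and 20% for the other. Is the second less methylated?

A hasty answer would reject your ranking on the grounds that m1A is unequally detectable between sites. That concern arises with reverse transcription, where the enzyme can copy m1A as ordinary A at different rates despite matching neighbours. You counted radioactivity in fully digested nucleotides, so nothing was copied and the original context cannot hide a methyl group.

Proceed normally. Subtract the plate background, then divide the methylated spot's counts by the sum of the methylated and unmethylated counts. Report the second transcript as about one third as methylated, with your replicate spread.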